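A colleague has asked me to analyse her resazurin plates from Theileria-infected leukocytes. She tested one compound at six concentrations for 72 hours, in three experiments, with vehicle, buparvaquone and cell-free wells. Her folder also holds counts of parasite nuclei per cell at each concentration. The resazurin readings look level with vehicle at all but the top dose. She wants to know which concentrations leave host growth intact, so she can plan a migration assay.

I will analyse the plates as an ordinary viability experiment. Level readings would mislead me if I used them to declare the compound inactive against Theileria, since leukocytes can grow normally for days despite a large fall in parasite load. Here, though, she is asking about host growth, and she already has parasite counts for every dose. Resazurin suits her question.

For each plate, I will subtract the mean of the cell-free wells and divide each treated value by the corrected vehicle mean. I will make the usual checks that the signal is within the assay's linear range and that buparvaquone lowered it. After averaging technical replicates, I will plot the three experiments against concentration, showing the mean and its confidence interval.

If the lower five doses remain close to vehicle with reasonably narrow intervals, I will report that they have no detectable effect on host growth over 72 hours, as measured by resazurin. If the top dose is consistently lower, I will advise leaving it out of the migration assay. She can go ahead without any further staining.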